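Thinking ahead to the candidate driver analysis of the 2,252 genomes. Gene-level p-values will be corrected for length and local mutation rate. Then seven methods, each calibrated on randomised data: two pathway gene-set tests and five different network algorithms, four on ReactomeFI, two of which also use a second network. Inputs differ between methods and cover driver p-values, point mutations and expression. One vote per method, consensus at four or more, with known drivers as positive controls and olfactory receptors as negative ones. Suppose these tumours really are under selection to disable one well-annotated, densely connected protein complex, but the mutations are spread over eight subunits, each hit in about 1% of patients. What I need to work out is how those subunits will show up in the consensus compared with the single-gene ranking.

At 1% of 2,252 patients, each subunit has about 23 mutated cases, and the complex has about 180, or nearly 8% of the cohort. For a rough background, 1.5 kb of coding sequence at two to four protein-altering mutations per megabase gives 7 to 14 passengers per gene. Seeing 23 against that ranges from borderline to unimpressive after correction across 20,000 genes. Pooled, however, 180 against roughly 55 to 110 is a very strong excess.

Background could swallow the signal if the subunits were very long or the hits came mainly from hypermutated tumours. It would need to approach 1% per gene, though, and your premise of selection implies a real excess. Disabling mutations should also be enriched for truncations, whose background is much lower.

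I also considered bloc voting, since the four ReactomeFI methods could reach your threshold alone. Their algorithms and inputs differ, but their shared edges mean four votes are not four independent confirmations. That matters for a marginal neighbour carried by network position. Here, all eight genes contribute mutations, and a well-annotated complex should also score in the two gene-set tests, so its recovery is unlikely to depend on that bloc. A method leaning on expression might miss it, but you can spare three votes.

I expect most or all eight subunits to reach the consensus together, with pathway and network support, and to stand out much more than in the single-gene ranking. There they should be scattered around or below the significance cutoff, with perhaps a few shorter or truncation-rich subunits passing alone.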